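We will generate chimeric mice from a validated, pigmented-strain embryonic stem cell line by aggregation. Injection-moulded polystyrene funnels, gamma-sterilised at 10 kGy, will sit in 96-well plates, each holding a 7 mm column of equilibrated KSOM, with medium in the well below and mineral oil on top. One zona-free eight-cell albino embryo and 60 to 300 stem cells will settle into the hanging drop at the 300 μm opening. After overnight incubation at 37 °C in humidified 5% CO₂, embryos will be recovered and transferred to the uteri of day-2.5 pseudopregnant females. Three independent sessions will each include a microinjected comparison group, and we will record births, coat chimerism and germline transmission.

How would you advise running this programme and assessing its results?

Let's draw the embryo at the bottom of the funnel and ask whether that little drop could harm it. An isolated drop of a few nanolitres could dry out or accumulate waste, but ours is continuous with a 7 mm column of KSOM, with oil above and medium humidifying the space below. The embryo is roughly 80 to 100 μm across, in a 300 μm opening beside a gas interface, so it has room and oxygen. Irradiated polystyrene is ordinary cultureware material. Toxicity would require an unusual moulding contaminant, which a routine blastocyst culture check on each lot would cover.

Could the drop fall? The column exerts about 70 Pa, whereas surface tension at that opening can support roughly 600 to 900 Pa. We have a comfortable margin with gentle handling.

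Next comes cell dose. Sixty to 300 cells exceeds the usual aggregation clump of roughly 8 to 15, although not every cell that settles will be incorporated. The upper end may increase stem cell contribution while reducing live births, which gives us a reason to compare doses within the planned range.

We should therefore go ahead as planned and expect chimeras. We can run, say, 60, 150 and 300 cells in each session, keep zona removal brief, and transfer the resulting morulae and blastocysts to the day-2.5 recipients. For each dose and the microinjected group, we record embryos recovered, embryos transferred, live pups and percentage coat pigmentation, which is informative against the albino host. Assuming a male line, we then breed strongly pigmented males to albino females, with pigmented offspring demonstrating germline transmission. We choose the dose giving the most transmitting chimeras per starting embryo, and compare that yield and the hands-on time with microinjection.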